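When you study a signal-activated enzyme in a new host, it is unsafe to assume that a published ligand-pocket mutant keeps only basal activity. Such "signal-blind" controls can be gain-of-function alleles. In Nicotiana benthamiana leaves, the bacterial NADase ThsA alone lowers NAD+ mildly, while adding the signal producer ThsB-Auto causes sharp depletion and death. Mutants in ThsA's signal-binding SLOG pocket, including R371A, deplete more NAD+ than unstimulated wild type without any ThsB, and R371A visibly kills tissue in about five days.

Before using a pocket mutant as a control, compare it with unstimulated wild type in your actual host. In leaves, proceed as follows.

1. Induce Agrobacterium for about 3 hours in 10 mM MES (pH 5.60), 10 mM MgCl2 and 100 μM acetosyringone.
2. Infiltrate 4- to 5-week-old plants separately with the mutant, wild type, catalytically dead ThsA N112A, empty vector and the positive control SARM1-TIR at OD600 0.80, including p19 at 0.05.
3. To test signal dependence, coexpress wild-type ThsA with ThsB-Auto or its inactive E85Q mutant, and N112A with ThsB-Auto, at 0.40 each.
4. At 40 hours, freeze and homogenize three 6-mm discs, add 300 μl cold lysis buffer and spin at 5000 rpm for 5 minutes at 4°C. Dilute 1:3 and assay NAD+.
5. Score death at days 5–6, and run the comparison at least three times.

The SLOG domain likely restrains the NADase, and pocket mutations may release that restraint. Alternatively, the altered pocket may respond to a plant metabolite, which a purified-protein assay would miss. The comparison in your host works whichever explanation is right.

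Drop any mutant that depletes more NAD+ than unstimulated wild type from your negative controls. Otherwise, confirm that it accumulates and fails to respond to ThsB-Auto before calling it signal-blind.

The excess activity occurs with R371A, E403A, K388A and K388E of Bacillus cereus MSX D-12 ThsA, transiently overexpressed in eds1−/− leaves. Corresponding substitutions in Enterococcus faecium ThsA cause loss of signal sensitivity in vitro, where both ortholog and setting differ. For other hosts, other orthologs in leaves and lower expression, assume neither safety nor autoactivity.

By default, use N112A with ThsB-Auto as your NADase-negative control and wild-type ThsA with ThsB-Auto E85Q as your no-signal control. Neither pairing kills leaves, and they establish that both catalytic activities are needed, though not that the signal acts through the pocket. Treat every pocket mutant as a possible gain-of-function allele until you have compared it with unstimulated wild type in your host.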